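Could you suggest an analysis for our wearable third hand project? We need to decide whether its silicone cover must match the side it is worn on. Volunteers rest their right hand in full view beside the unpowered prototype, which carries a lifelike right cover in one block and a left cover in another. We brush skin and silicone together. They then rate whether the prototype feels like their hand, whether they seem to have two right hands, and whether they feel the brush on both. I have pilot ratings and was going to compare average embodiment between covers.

Base the cover decision on the ownership ratings alone. People who can see their own hand may feel brushing on both hands about equally with either cover, even though the left one feels less like part of them. Averaging in that touch rating shrinks the difference, and you could wrongly conclude that either cover will do.

Make "the prototype feels like my hand" primary, because volunteers could reject "two right hands" simply on seeing a left cover. Subtract each person's left-cover rating from their right-cover rating. With n volunteers, calculate t = mean difference/(SD of differences/√n), on n − 1 degrees of freedom.

Plan on about 25 volunteers for 80% power if the mean difference is around 0.6 of its SD. A combined score could roughly halve that power.

Report touch on both hands as a secondary outcome. High ratings with the left cover do not show that wearers accept it as their own.

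The evidence that touch is spared is limited and concerns rubber hands, so plot each item's pilot differences before fixing your sample size.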